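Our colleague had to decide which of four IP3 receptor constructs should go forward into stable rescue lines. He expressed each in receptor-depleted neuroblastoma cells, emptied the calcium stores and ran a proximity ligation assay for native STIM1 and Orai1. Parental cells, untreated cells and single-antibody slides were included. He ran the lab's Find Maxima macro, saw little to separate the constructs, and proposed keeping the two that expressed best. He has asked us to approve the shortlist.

Counting maxima is the customary analysis, but it throws away spot size, which may be where the rescue shows. As STIM1 and Orai1 cluster, spots can grow while their number holds steady. An effective construct could therefore score the same as an inactive one, and the shortlist should wait.

He should first return to the parental cells, comparing treated with untreated. Counts respond in some laboratories and not in others, for reasons nobody has established, so he needs to see what responds here.

For this, he should subtract background and fix a single threshold per experiment from the single-antibody slides, preserving untreated spots. Analyze Particles, run within independently drawn cell outlines, will give count, total area and integrated intensity. Total area over count gives mean spot area. He should filter out noise while keeping large or irregular spots whole.

The measure that separates those controls most reliably becomes the score, fixed before the constructs are reanalysed. He can then rank them by how well they restore the depletion response across independent experiments, and confirm that his favourites also restore calcium entry.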